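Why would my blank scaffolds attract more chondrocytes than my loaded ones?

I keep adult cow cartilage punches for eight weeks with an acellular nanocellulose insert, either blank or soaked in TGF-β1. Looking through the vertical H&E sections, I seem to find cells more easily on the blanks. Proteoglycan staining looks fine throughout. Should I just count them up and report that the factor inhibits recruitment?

Not yet. Your controls may be shedding their articular surface and freeing cells, while TGF-β1 keeps that surface intact. Strong proteoglycan staining won't exclude this.

Working blind, pair every count with that section's surface grade (0 smooth, 1 lamina splendens shed, 2 moderate erosion, 3 total surface loss). Summarize per punch, and report the overall difference alongside the difference among similarly eroded punches, if any exist. Fewer cells with smoother surfaces suggests protection without ruling out attraction.

Not every lab sees this association, and matching is unproven, so test it in several cows.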